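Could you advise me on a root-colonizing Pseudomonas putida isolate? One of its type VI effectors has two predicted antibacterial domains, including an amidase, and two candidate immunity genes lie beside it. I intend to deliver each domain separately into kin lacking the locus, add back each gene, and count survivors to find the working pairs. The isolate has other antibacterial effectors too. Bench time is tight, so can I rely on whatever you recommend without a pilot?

You can rely on the logic: killing prevented by only one immunity gene assigns a pair, whereas kin survival cannot establish inactivity. One functional Aeromonas domain is secreted yet spares kin without immunity. How widespread that is remains unknown, so check any domain of yours that seems harmless.

Verify its secretion and express it in E. coli, directing the amidase to the periplasm and using the secretion domain alone as a control. If nothing happens, check expression and leave the question open.

If it is toxic, repeat your add-back competitions in E. coli, combining stronger induction with an attacker lacking its other antibacterial effectors, which would mask the result. Find those by comparing wild-type and secretion-deficient secretomes, and retain immunity and structural genes.

Three things need testing in your hands. E. coli may not be susceptible. The Aeromonas increase from 0.05% to 0.1% arabinose may not suit Pseudomonas. Your stripped attacker must also prove harmless to E. coli until given the full effector. Adopt the decision rules now, and pilot those three if a domain spares kin.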